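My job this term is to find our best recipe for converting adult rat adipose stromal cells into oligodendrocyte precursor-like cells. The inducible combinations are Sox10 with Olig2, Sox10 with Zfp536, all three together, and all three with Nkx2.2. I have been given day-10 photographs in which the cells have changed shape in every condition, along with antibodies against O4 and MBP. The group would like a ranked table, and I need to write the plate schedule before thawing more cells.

Pictures like these arise because the cells change shape within a week, long before any convert. Sox10 by itself also makes them proliferate and display O4 while staying flat and vacuolated. Every recipe of mine contains Sox10, so O4 could flatter them all. Requiring branches may not rescue it, since adding Olig2 gives some branching without full conversion.

MBP won't help, because untreated cells already have some, along with MOG, CNPase and O1. I need to order an antibody against myelin-associated glycoprotein (MAG), which the starting cells lack and which comes on unusually early here. I also need to wait, as the first converted cells take three to four weeks.

1. I'll add vector-only and Sox10-only wells in the same medium, and drop any ranking marker that either expresses widely.
2. I'll keep the transgenes on in serum-free medium containing EGF, bFGF and PDGF-AA.
3. Around days 28 and 42, I'll fix matched plates for ten minutes in 4% paraformaldehyde.
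4. I'll label MAG and nuclei, with permeabilization if the antibody calls for it. Unpermeabilized sister wells will get O4 for supporting evidence.
5. I'll scan whole wells, since early colonies are scarce, and take my MAG threshold from the vector control.
6. I'll count MAG-positive cells with small somata and branched processes, then compare 100 × that count / intact nuclei with the Sox10-only value.
7. I'll list colony numbers and Sox10-positive fractions alongside, because outgrowth also raises percentages.

The winner must then show endogenous Olig2 by untranslated-region primers, connexins 29 and 47, and ensheathment of several axons in coculture. I'll check periaxin and myelin protein zero for Schwann identity, and test stability with two weeks of transgene shutoff.

This approach rests on qualitative comparisons from a single laboratory, so my sister wells will have to show me how much O4 overcounts.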